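Can a probe change the motion it is meant to reveal? Certain carrier proteins have a swinging arm, and attaching the NMR reference label ATSL can restrict its swing, probably by sticking to the protein's surface. The mass looks correct throughout. Confirming what a labelled molecule contains does not confirm how it moves.

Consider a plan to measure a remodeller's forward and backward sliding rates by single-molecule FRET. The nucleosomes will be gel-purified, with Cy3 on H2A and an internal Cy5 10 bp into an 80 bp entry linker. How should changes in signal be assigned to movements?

Like the arm, this DNA carries its cargo close to a protein surface, and purity cannot show that it travels freely. The dye can impede remodelling, though here probably by obstructing entry into the core. Slips after failed pulls would then inflate the backward rate. Because laboratories report differing results, each construct needs testing.

Compare the fraction shifted on a native gel with that of matched unlabelled and exit-labelled nucleosomes. If entry labelling reduces it, fit no backward rate to the resets, and measure steps from the exit side, leaving the entry linker long. Also collect traces with enzyme alone and with a non-hydrolysable analogue. Binding can generate about half the rise and as many resets, so assign to ATP-driven sliding only what exceeds these.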